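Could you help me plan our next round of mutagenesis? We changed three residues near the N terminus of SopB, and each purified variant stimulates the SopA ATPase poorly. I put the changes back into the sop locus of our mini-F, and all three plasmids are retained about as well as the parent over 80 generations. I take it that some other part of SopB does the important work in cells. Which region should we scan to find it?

Your variants are encoded beside the centromere they serve, an arrangement that can hide substantial defects even with a constitutive promoter. Retest them before scanning elsewhere. Supply each whole sopAB operon from a compatible low-copy vector to a mini-F carrying sopC but no partition or killing genes. Tune expression until wild type fully stabilizes it, include empty vector, and measure loss while selecting only for the supplier. Barely visible effects can become hundreds-fold, which would undercut your reason for scanning. Report both arrangements, since only the original shows what the natural system tolerates.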